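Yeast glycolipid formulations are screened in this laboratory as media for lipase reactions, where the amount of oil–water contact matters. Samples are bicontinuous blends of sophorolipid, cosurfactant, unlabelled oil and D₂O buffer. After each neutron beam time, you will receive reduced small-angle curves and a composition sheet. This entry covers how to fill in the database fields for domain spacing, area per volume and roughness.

1. Record period d and correlation length ξ from a Teubner–Strey fit, because the peak is your most dependable feature.

2. Subtract an independently estimated background, since an adjustable one can absorb real signal.

3. Fit Kq⁻⁴exp(−q²t²), but enter nothing yet. Large sugar headgroups probably scatter as an additional layer, pushing roughness t down and area up without spoiling the fit.

4. Graph q⁴exp(q²t²)I against q, varying background and t within reason. Only a plateau supports the model. Never crop a hump, because that hides the failure.

5. Compute S/V = πφ(1−φ)K/Q, with φ the oil fraction of oil plus water. Integrate Q = ∫q²I dq the same way throughout so that entries are comparable.

6. Compute (d/2)(S/V)/[φ(1−φ)]. Geometry predicts about 6–7, so 8 or more suggests an inflated area. Checking against absolute intensity cannot replace this, as it reuses K.

7. Mark S/V and t "apparent" if the graph is level. Otherwise leave both blank.

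Evidence for such humps comes from charged di-rhamnolipid alone, so use contrast variation before assigning a cause to one here.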